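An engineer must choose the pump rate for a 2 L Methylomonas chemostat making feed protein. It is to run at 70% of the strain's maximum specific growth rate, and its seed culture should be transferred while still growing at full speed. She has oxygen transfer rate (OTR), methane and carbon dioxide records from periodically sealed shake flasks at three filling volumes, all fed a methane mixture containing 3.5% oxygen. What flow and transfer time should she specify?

Both answers depend on identifying unrestricted growth. While biomass grows exponentially at constant oxygen demand per cell, ln(OTR) = constant + μt, where μ is the specific growth rate. In air, this usually holds almost to the plateau, which encourages fitting the whole rise.

Supply, however, obeys OTR = kLa × (C* − C). Here kLa is the transfer coefficient, C is dissolved oxygen, and saturation C* is proportional to headspace oxygen pressure p. A closure lasting Δt consumes OTR × VL × Δt moles from a stock of p × VG / RT, where VL and VG are the liquid and gas volumes. The fraction lost is therefore

f = OTR × VL × Δt × RT / (p × VG).

At equal uptake, f is six times its value in air. Headspace oxygen also slips between cycles as respiration increases. The driving force thus shrinks, which probably helps explain why such curves take hours to flatten. The evidence is limited, and oxygen affinity may contribute, so she should work from her own records.

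1. Calculate f and examine the raw oxygen signal for dips and drift. A small f does not rule out a shoulder.

2. Compare each plateau with kLa × C* for the feed, expecting it to fall slightly short.

3. Fit μ only where ln(OTR) is straight. This choice matters most, since including the shoulder lowers μ and the pump rate in proportion.

4. Confirm that larger fills bend earlier and plateau lower, and that methane uptake stays well below its transfer capacity.

5. Check whether oxygen consumed and carbon dioxide produced per methane rise at the bend. Nitrate exhaustion can do this too, so repeat with more nitrate and see whether the bend moves.

6. Set the flow to 0.7 × μ × 2 L, provided the reactor can supply the gases required. Transfer the seed before the straight segment ends for its filling volume. Waiting for the plateau would deliver cells that had been restricted for hours.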